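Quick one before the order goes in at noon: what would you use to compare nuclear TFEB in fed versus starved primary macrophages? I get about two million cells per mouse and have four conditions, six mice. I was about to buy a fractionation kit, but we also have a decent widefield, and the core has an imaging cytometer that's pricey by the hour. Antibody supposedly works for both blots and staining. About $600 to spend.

Skip the kit and stain for TFEB on your widefield. Half a million cells per condition is marginal for fractionation but ample for imaging.

1. Order glass-bottom 96-well plates, a far-red secondary to limit macrophage autofluorescence, Fc block and Torin 1, plus DAPI and formaldehyde if needed. That should fit within $600.
2. Seed about 40,000 cells per well in triplicate for each mouse and condition, and rest them overnight.
3. Starve in EBSS for one to two hours, with 250 nM Torin 1 as a positive control. Give fed wells fresh medium at the same time.
4. Fix in 4% formaldehyde for 15 minutes, without lingering in PBS, which itself starves cells. Permeabilize with 0.1% Triton, block and stain overnight, including a secondary-only well.
5. Image at least 200 cells per condition at fixed exposure, and measure nuclear intensity relative to a cytoplasmic ring in CellProfiler. Analyze paired values by mouse, so n is six.

Pilot one mouse first. If Torin gives no clear nuclear shift, try another antibody. The imaging cytometer is only worth paying for if your cells are too round to segment or need gating from a mixed population.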